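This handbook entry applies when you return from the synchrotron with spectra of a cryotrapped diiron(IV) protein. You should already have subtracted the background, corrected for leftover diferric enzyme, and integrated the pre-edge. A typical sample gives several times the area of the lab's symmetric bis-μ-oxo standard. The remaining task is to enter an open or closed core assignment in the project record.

A hasty entry of "open" could mislabel a distorted closed core, whose calculated area can also be about quadruple the standard's.

1. Record only "strongly noncentrosymmetric iron," because that is what area establishes.
2. Fit the EXAFS, because Fe–Fe distance distinguishes closed (around 2.9 Å) from open (roughly 3.2 Å upward).
3. Examine the Mössbauer spectrum, because equivalent irons argue against a distorted closed core.
4. Recompute these guides for your site, because they are sparsely tested.
5. Require both measurements to fit your assignment, because calculated areas overlap.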